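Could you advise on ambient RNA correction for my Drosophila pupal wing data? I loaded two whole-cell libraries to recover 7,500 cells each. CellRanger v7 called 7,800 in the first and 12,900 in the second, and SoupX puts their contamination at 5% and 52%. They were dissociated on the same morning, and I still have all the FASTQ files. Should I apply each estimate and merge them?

Redo the second library's cell calls before correcting it, starting with `--force-cells=9000` if its log-UMI histogram shows a separate low peak. Its 5,400 extra barcodes are probably largely empty droplets or damaged cells. SoupX takes them for heavily contaminated cells, so applying 52% would risk removing much of your real wing expression.

After the rerun, look at the histogram again. You want a remnant of the low peak, because that tells you the cap has gone beyond the healthy cells. If there is none, try 10,500. Don't rely on `--expect-cells`, which only guides the caller.

Mark the valley between this library's peaks, cluster provisionally, and drop the barcodes below it unless they have their own distinctive markers. Recluster what remains and pass it to `autoEstCont` with the entire raw droplet matrix. Repeat at a couple of neighbouring caps, since agreement matters more than the precise number. Whole cells commonly come out at 10% or less.

The first library needs no forcing if it lacks a suspect peak. Once both estimates look sound, run `adjustCounts` separately and merge.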